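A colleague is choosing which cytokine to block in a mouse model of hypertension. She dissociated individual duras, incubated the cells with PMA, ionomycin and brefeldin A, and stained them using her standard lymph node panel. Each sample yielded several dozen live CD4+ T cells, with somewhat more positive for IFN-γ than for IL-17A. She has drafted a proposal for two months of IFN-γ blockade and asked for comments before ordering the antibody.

These dural cells were already dissociated when they were stimulated. That sequence reportedly gives substantially lower viability than stimulating intact dura, so her ranking may depend on which cells survived. It is also imprecise: by √(p(1−p)/n), a 10% frequency among 50 cells has a standard error of about four points.

I recommend repeating the measurement before selecting a target. She should culture each dura whole for 4 hours at 37°C with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. Digestion comes next, using 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C, and is followed by filtering, washing and staining.

Her original result could still hold, particularly as the reported advantage comes from one group and has not been quantified. A few matched duras prepared each way would let her assess viability, absolute live CD4+ recovery and both cytokines against an intact dura exposed only to brefeldin A. The antibody order should wait until the ranking rests on enough cells to trust.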